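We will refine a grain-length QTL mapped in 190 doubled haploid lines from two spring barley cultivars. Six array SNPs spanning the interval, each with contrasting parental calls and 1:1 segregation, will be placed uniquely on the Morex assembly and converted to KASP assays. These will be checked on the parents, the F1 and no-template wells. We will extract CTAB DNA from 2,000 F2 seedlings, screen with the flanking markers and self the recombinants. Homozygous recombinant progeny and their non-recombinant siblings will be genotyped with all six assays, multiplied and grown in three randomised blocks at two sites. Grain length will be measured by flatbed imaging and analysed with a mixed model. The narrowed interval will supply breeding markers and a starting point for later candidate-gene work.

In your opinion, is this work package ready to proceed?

We can start with the chromosome in an F1 plant, since its meiosis sets our resolution. Two thousand F2 seedlings sample 4,000 gametes. If the interval were 5 centimorgans, we would expect roughly 200 recombinant chromosomes. Near a barley centromere, those crossovers could still leave a large physical region, but we are promising linked breeding markers and a starting point for gene hunting, and both would remain achievable.

Our chromosome then sits in a seedling while we genotype it. Taking a little leaf does the plant no lasting harm, and its genotype cannot change during the wait. A KASP assay might amplify a related sequence or fail to separate heterozygotes, which the doubled haploids never tested. Unique placement and clean segregation reduce the first risk, and the F1 check addresses the second. The parents could differ from Morex in local marker order, but the existing map and six-marker haplotypes should expose a serious conflict.

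The selected plant usually carries one recombinant chromosome and one parental copy. After selfing, about a quarter of its progeny will be homozygous for the recombinant, and spring barley needs no vernalisation to get there. Other grain-length loci are also segregating, but comparison with non-recombinant siblings, across independent families, limits the chance that we mistake background effects for our QTL.

Finally, consider the grain we actually scan. Its length depends heavily on maternal hull tissue and growing conditions, so grain from a single potted F2 could mislead us. Here it develops on field plants fixed for the interval, after multiplication, at two sites. Length is set fairly early and stays stable in dry storage, so we measure the trait we intended.

I would proceed as planned. I'm fairly confident that the risk of a misleading interval is low, although local recombination and marker spacing will determine how narrow it becomes.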